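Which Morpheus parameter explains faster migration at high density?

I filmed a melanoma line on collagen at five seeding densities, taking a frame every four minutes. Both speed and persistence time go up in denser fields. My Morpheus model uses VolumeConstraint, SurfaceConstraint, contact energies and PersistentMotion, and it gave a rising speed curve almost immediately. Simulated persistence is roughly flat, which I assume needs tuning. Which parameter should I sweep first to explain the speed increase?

Add ConnectivityConstraint and redo all five densities, otherwise unchanged, before sweeping anything. PersistentMotion can drive a cell to separate into islands of pixels that pass between and through other cells. Your volume and surface terms do not forbid this. Once cells have to stay in one piece, they block each other, and your rising curve may well fall. Flat persistence is a reason to suspect exactly this.

To see whether it is happening, colour the original dense runs by cell ID, since trajectories will look innocent. Count the islands belonging to each ID, remembering that a cell wrapped around a periodic boundary is still one piece. Then graph the percentage of split cells at each density.

The constraint also vetoes some ordinary moves, so compare a single simulated cell with your sparse movies and recalibrate as required. There is no known safe threshold for propulsion or contact energy, so test a few plausible values of each.

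If removing the islands removes the speed-up, it was a simulation artefact. If whole cells still accelerate, drop model terms one by one to learn why.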